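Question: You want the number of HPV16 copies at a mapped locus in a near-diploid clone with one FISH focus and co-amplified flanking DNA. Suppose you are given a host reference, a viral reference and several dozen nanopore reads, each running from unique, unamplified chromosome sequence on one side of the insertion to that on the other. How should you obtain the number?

Model answer: Counting repeats at one address goes wrong when copies of unknown origin are pooled and assigned to it. In HPV lines, a cell-wide total can include an unseen virus-only array, inflating the mapped virus-host array even when there is one focus.

That error needs copies whose location is assumed. Here each read crosses the entire locus and is anchored at both ends, so every viral copy in it demonstrably belongs there. An array elsewhere cannot contribute.

Align the reads to both references, count the viral units between the anchors, and report the usual count and its spread as the copy number at that locus.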